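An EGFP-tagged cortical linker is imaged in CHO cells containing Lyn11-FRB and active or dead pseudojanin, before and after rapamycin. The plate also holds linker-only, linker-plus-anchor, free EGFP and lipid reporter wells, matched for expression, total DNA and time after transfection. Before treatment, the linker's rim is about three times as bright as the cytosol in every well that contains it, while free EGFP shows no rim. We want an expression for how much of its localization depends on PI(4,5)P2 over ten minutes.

Begin by comparing unnormalized localization with and without the anchor, because everything that follows is divided by that baseline.

1. Define the measurement. Bound molecules contribute to the mean membrane intensity M, and free molecules supply the mean cytosolic intensity C. Overall brightness scales both, so it cancels in L = 100 × M/(M + C).

2. Ask what sets the baseline, L0. Lyn11-FRB can reduce a protein's membrane localization before any lipid is removed. Active and dead groups would share that loss, and division by L0 would return both to 100%. Such a case calls for trying less anchor or another tether, and for checking a weak response with constitutive 5-phosphatase IV in anchor-free cells.

3. Insert the present values. M is about 3C for the linker alone, with the anchor and with the complete system. Thus L0 is about 100 × 3/4 = 75 throughout. The anchor has not lowered localization, and the ordinary analysis applies.

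4. Find the floor. Even a soluble protein contributes light at the cell edge, so complete release takes L down to the free EGFP value, F. With no rim, M is no greater than about C, which puts F at roughly 50 or less, well below the baseline.

5. Normalize each cell as N = 100 × L/L0. Setting L equal to F gives the signal left after complete release, Nmin = 100 × F/L0.

6. Isolate the effect of catalysis. Dead-enzyme cells experience the same drug and imaging, so take the difference between group means at ten minutes. The share of the available range that was lost is (Ndead − Nactive)/(100 − Nmin).

7. Confirm that the active system released the PI(4,5)P2 reporter in its separate wells.

The result can be read at face value. A share near one indicates that retention depends strongly on PI(4,5)P2, and a share near zero indicates that bound linker withstands ten minutes of depletion.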